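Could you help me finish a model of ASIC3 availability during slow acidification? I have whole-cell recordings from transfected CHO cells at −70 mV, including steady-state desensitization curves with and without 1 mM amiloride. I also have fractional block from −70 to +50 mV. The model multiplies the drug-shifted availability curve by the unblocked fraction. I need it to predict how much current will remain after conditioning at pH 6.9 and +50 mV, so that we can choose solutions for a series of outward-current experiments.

Measure the availability curve at +50 mV before choosing solutions. Your model carries the whole desensitization shift across voltage, but that shift nearly vanishes where pore block weakens. You could overestimate it about fivefold and predict ample current when most channels are desensitized. Amiloride in the outer pore may obstruct desensitization, and it appears to bind even when channels are not open.

1. At both voltages, start from pH 8, condition for 20 seconds with or without amiloride, and test at pH 6 without it. Check longer conditioning, since the drug slows equilibration.

2. At +50 mV, expect a shift near 0.1 units. Space points 0.05–0.1 units apart around the control midpoint, retaining acidic points in case the shift is larger.

3. Use concurrent controls, one pipette solution and the same calcium throughout. Lowering calcium greatly enlarges the shift.

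4. Fit normalized current to 1/[1 + 10^(n(pH50 − pH))], with n free because amiloride flattens the curve. Give the model a separate slope and control-minus-drug midpoint shift for each voltage.

5. Measure fractional block, the desensitization time constant and the pH 7 to pH 6 current ratio at each voltage. The ratio roughly cancels block. Expect the slower decay and enhanced ratio to persist, so neither can stand in for availability.

6. If the model assigns binding sites, check mutants without drug first. Extracellular E79A and E423A abolish the shift but strongly alter baseline desensitization, so binding may be intact. The pore mutant G445C shrinks the shift while sparing the baseline, though it needs wild-type coexpression.

A pore contribution is supported but unproven, and the voltage evidence rests on two potentials with different internal cations. Record at intermediate voltages before interpolating, and choose your conditioning pH from the new +50 mV curve.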